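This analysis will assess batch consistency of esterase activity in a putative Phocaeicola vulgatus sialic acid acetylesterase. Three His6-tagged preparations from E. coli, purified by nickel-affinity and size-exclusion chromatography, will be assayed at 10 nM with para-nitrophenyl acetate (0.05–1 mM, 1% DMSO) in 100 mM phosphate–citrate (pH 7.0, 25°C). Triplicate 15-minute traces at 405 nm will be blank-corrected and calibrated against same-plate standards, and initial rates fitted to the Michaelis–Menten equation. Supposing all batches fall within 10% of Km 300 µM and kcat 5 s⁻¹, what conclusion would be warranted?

Your numbers let us check first whether the assay can measure those constants. At 10 nM enzyme and 5 s⁻¹, Vmax is 3 µM per minute, giving roughly 0.4 µM per minute at the lowest substrate concentration and 2.3 at the highest. Over 15 minutes you would consume at most about 13% of the substrate, so early slopes are good initial rates. Your range spans about one-sixth to just over three times Km, which is adequate for comparing batches, although Vmax involves some extrapolation.

I considered whether background chemistry could distort this. Para-nitrophenyl acetate hydrolyses spontaneously, and at pH 7.0 only about half the product is the yellow phenolate. However, the background should be a modest fraction of your enzymatic rate, and blanks at each substrate concentration remove it. Standards in the same strong buffer account for both ionisation and path length. Neither effect should change the comparison.

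The other possibility is a co-purifying E. coli esterase, since this substrate is hydrolysed by many enzymes. A 1% contaminant would need a turnover of roughly 500 s⁻¹ and would have to survive both columns at nearly the same level three times. That is much less likely than activity from your protein.

You could therefore conclude that the three preparations have consistent esterase activity towards para-nitrophenyl acetate under these conditions, with Km about 300 µM, kcat about 5 s⁻¹ and kcat/Km about 1.7 × 10⁴ M⁻¹ s⁻¹. Report each batch's fit and uncertainty, and note that kcat is based on total protein concentration. The result supports using the batches interchangeably for this assay. It doesn't establish sialic acid specificity, so keep the word putative until you have shown deacetylation of a substrate such as 9-O-acetylated sialic acid.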